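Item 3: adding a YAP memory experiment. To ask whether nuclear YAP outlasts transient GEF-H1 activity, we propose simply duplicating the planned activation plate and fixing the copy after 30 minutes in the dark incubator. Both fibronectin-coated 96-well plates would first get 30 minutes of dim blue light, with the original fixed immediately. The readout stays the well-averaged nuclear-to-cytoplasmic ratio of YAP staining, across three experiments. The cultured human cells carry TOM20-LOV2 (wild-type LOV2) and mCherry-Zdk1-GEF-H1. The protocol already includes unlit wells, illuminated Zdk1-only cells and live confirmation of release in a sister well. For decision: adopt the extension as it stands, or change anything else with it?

If YAP is still nuclear after 30 dark minutes, the tempting reading is that the cells remember a signal that has ended. But what shows that it ended? GEF-H1 remaining free in the cytoplasm would give the same image.

Wild-type LOV2 returns to its dark state on a timescale of about a minute or less, so slow photochemistry is an unlikely explanation. Recapture, though, also requires the cargo to be available. GEF-H1 binds microtubules and other partners, and depending on the construct, the released fusion could linger away from mitochondria long after LOV2 has reset. Microtubule-bound GEF-H1 is largely inhibited, but it could keep supplying an active pool. This is only a risk, yet the sister well currently confirms release alone, which was all the original experiment needed.

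Would the other controls catch it? Unlit wells account for dark leakage, cell density and plate handling. Illuminated Zdk1-only cells account for heating and light stress. Neither contains GEF-H1 that has been released for half an hour, so both could look perfect while incomplete recapture masqueraded as memory.

What if YAP instead returns to baseline? Failed activation would be exposed by the immediately fixed plate. Averaging could conceal a few persistent cells, and a single time point could miss briefer persistence, but these merely limit the conclusion to the population at 30 minutes. It is the positive result that remains ambiguous, and the mCherry tag offers a cheap way to address that.

Adopt the duplicate plate with one addition: after the full 30 minutes of illumination, keep following the sister well through the dark interval at 37°C, using only mCherry excitation. If cytoplasmic fluorescence returns to its starting level within a few minutes, proceed and interpret elevated YAP as outlasting GEF-H1 release, allowing that the persistence may reside in RhoA or actin. If recapture is slow, start the 30-minute clock once it is complete. If it stays incomplete, this construct cannot support the memory claim.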